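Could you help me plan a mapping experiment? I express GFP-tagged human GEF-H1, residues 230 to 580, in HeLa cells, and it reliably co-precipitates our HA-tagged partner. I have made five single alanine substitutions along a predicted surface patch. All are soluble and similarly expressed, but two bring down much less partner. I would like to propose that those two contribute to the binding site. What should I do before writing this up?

Your existing mutants are the right panel. With full-length GEF-H1, a substitution can weaken binding indirectly by raising inhibitory phosphorylation at S886, so each mutant would need an S886A counterpart. Your construct ends at residue 580 and lacks that site, so you can compare directly with the unmutated fragment.

1. Repeat the precipitation with the wild-type fragment, all five mutants and GFP alone, using independent transfections.
2. Blot inputs and precipitates for both tags, keeping exposures within the linear range.
3. Divide each partner signal by precipitated bait, and express that ratio relative to wild type from the same run.
4. Check the folding of the two weak binders, for example by limited proteolysis. A soluble protein can still be misfolded.
5. Test a second partner of this region to see whether the defect is selective.

If the loss is reproducible and folding is intact, report that both residues are important for the fragment's interaction, consistent with a role in the binding surface. Claiming direct contact would take further evidence, because another cellular protein could bridge the pair.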